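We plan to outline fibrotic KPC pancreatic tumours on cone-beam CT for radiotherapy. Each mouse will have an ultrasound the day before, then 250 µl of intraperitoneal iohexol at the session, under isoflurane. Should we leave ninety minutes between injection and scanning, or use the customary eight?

Mistaking another lump for the tumour is the common concern, but your ultrasound will identify the mass.

A short wait does raise another question, since an early reading misses differences that develop slowly. Three-day drug assays can hide carboplatin resistance, probably because sensitive cells take longer than that to die. In your own model, intravenous Fenestra LC mainly shows vessels at one hour, yet makes tumours patchily bright by 24 hours and remains detectable for six days.

That problem arises when the tumour itself must collect the contrast. Your injection is intraperitoneal, so the fluid spreads around the organs and outlines their surfaces without needing tumour uptake. It also fades within 30 to 60 minutes.

Scan at about eight minutes, match the outline to the ultrasound, and inject afresh at every session.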